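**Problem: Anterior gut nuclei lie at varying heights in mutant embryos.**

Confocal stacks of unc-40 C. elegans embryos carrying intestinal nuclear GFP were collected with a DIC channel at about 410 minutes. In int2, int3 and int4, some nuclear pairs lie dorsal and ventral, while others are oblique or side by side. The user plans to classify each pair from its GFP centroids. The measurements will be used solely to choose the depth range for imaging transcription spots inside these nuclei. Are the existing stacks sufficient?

The purpose is to set an imaging range around the nuclei, so nuclear position is itself the quantity needed. Nuclear GFP measures that directly, and the existing stacks are suitable.

Trouble arises when such positions are taken as evidence that an intestinal ring has rotated. Nuclei can be dorsal and ventral while their cells remain left and right, and a rotation score therefore needs membrane-labelled boundaries judged against the midlines. Nothing about the cells is being inferred here. A nucleus at a given depth needs the same focal planes whether or not its ring has turned, so proceed as planned.

1. Check the voxel dimensions and confirm that each stack includes all six nuclei in full. Set aside stacks blurred by movement.
2. Use DIC to establish the anterior end and the dorsal side. Note how each embryo lies on the slide, because this determines which body axis corresponds to depth.
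3. Identify the four int1 nuclei and count backwards to the next three pairs. Flag any uncertain assignments.
4. Segment the GFP signal and inspect the outlines, separating any touching nuclei that were merged.
5. Record each centroid and classify the pair as dorsal/ventral, oblique or side by side, using the same angle limits throughout.
6. Measure the top of the shallowest nucleus and the bottom of the deepest, relative to the coverslip. Do this for embryos covering all the arrangements and mounting orientations you expect to use.
7. Choose a range that spans these limits, adding a margin for drift and nuclear movement during acquisition.
8. Try the settings on fresh embryos of the same genotype and stage. Widen the range if a target nucleus touches the first or last plane.

Label the resulting table as nuclear positions and begin the transcription imaging. No additional reporter is required.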